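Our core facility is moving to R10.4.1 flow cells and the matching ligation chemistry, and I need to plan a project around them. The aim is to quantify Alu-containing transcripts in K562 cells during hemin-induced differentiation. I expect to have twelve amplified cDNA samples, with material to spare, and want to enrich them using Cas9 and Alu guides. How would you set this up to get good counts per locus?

Look at pore states before committing all twelve samples. On R9.4.1, Cas9 repeat libraries made from amplified human cDNA with dephosphorylation alone leave more than half the pores carrying adapter. Blocking 3′ ends with terminal transferase (TdT) and ddGTP nearly wipes that out. Protease after cutting multiplies yield by about four, and the two together multiply early yield by about forty. Whether those benefits carry over to R10.4.1 has yet to be shown.

Ask the facility for a report from a comparable dephosphorylation-only run on the new chemistry, or run one spare sample that way. Examine the first 30 minutes.

If a large share of pores hold adapter, try the complete procedure first:

1. Block 2 µg of cDNA for two hours at 37 °C in 50 µL of 1× TdT buffer containing 20 U TdT, 0.1 mM ddGTP and 0.25 mM CoCl₂. Heat for 20 minutes at 75 °C and bead-clean into 24 µL of water.
2. Remove phosphates using 3 µL each of Quick CIP and 10× CutSmart for 30 minutes at 37 °C, followed by five minutes at 80 °C.
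3. Cleave for 15 minutes at 37 °C using 10 pmol of guide-loaded Cas9.
4. Treat with 1.5 µL of thermolabile protease (Qiagen 19155) for 10 minutes at 56 °C, followed by 15 minutes at 70 °C.
5. Supply 5 U Taq polymerase and 1 µL of 10 mM dATP, and dA-tail at 72 °C for five minutes.
6. Attach adapters by ligation, then finish with 0.4× beads and Short Fragment Buffer.

If few pores hold adapter, leave out the blocking. Prepare two differently barcoded aliquots, one with protease and one without, and sequence them in a single pool. Retain the digestion if its barcode yields more.

Get that 30-minute pore report first, and let it determine which route your K562 series takes.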